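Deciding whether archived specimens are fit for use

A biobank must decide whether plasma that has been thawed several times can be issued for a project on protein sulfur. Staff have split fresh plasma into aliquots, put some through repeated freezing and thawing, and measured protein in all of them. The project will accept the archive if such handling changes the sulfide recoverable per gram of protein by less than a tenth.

The decision rests on a ratio, R, of the yield from repeatedly thawed plasma to that from control plasma. Weak or variable release can blur a difference of one tenth, so the chemistry must be settled first.

Above all, exclude ascorbate. Although it looks like an aid to release, hot alkali needs no reducing partner, and in NaOH at 80 °C ascorbate greatly diminishes the signal. Trisodium phosphate is preferred to NaOH for its better precision.

Dilute each aliquot to 0.5 mg protein per 50 µL. Combine that volume with 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, so that roughly 40 mM zinc is present from the outset. Allow 45 minutes of capped shaking at 95 °C. Centrifuge, wash, and determine the trapped sulfide as methylene blue against matched standards, normalizing to protein.

Accept the archive only if the confidence interval for R lies between 0.9 and 1.1. This verdict covers alkali-labile sulfur alone. Because disulfides feed the signal, polysulfide stability requires independent evidence, such as mass spectrometry.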